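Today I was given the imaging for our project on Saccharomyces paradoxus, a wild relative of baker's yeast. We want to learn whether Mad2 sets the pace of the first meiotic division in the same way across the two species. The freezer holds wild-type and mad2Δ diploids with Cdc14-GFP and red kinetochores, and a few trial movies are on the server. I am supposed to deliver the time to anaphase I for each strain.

My first concern is the endpoint. In S. cerevisiae, deleting MAD2 or MAD1, though not MAD3, often puts Cdc14 release ahead of metaphase I kinetochore splitting. That is not established for S. paradoxus, but if it happens here, release would give me a falsely early anaphase.

I can check in the trial movies by calculating release time minus splitting time for every cell. Values below zero mean reversal, and I will keep those cells.

Meanwhile, I will tag Rec8 with GFP in separate strains with red kinetochores. Anaphase will be the first frame of a sharp, persistent fall in bulk signal, even if some remains near centromeres. Before adopting one cutoff, I need to see that this fall accompanies poleward separation in both genotypes.

I also need two durations besides the total: kinetochore reclustering to splitting, and splitting to Rec8 loss. Baker's yeast without Mad2 takes longer over the former and hurries through the latter. With only their sum, I could miss both effects and wrongly conclude that the species differ.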